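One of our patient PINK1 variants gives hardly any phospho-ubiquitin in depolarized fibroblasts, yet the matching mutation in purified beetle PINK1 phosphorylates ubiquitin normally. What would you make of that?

My best bet is that the variant can catalyse the reaction but fails to accumulate or become activated on mitochondria. Purified beetle PINK1 is constitutively active, so it bypasses import, stabilization at the TOM complex and the need to activate there. Variants in the N-terminal helix (roughly residues 111–135) and the C-terminal extension are particularly good candidates for this behaviour, because the two pack together and help stabilize PINK1 at TOM. This may not hold for every variant or cell type, so check yours as below.

The next possibility is that the beetle enzyme tolerates a change that the human one cannot. It is much more stable and only partly conserved, and assays at 30°C or below can hide a folding defect. Check the alignment and the residue's surroundings in the human structure, then compare melting temperatures and initial rates, since an endpoint assay can make a slow enzyme look normal. The fibroblasts could also simply make little PINK1, because of a splicing effect or a poorly expressed second allele.

I would first blot for full-length PINK1, at about 63 kDa, in patient cells and two or three control lines after 3 and 16 hours of 10 µM CCCP or 1 µM valinomycin. Use mitochondrial fractions, because endogenous PINK1 is hard to see, and confirm depolarization with TMRM. If the protein is low or missing, check transcript level and splicing. Normal RNA would point to instability, faulty targeting or poor retention at TOM, and recovery after growth at 30°C would favour misfolding. If it is detectable, even at reduced levels, use blue native PAGE to look for the roughly 700 kDa PINK1–TOM complex and a Phos-tag gel for autophosphorylation. A missing complex suggests defective docking, a complex without autophosphorylation suggests defective dimerization or catalysis, and normal results in both point to ubiquitin recognition.

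The decisive test, and the fallback if endogenous protein is too faint, is to express the human variant at low levels in PINK1 knockout cells beside wild-type and kinase-dead controls. Losing catalysis also reduces accumulation, so suspect a docking defect if the variant forms even less TOM complex than kinase-dead PINK1. If the variant works there, check whether wild-type PINK1 rescues the fibroblasts and whether they have normal Parkin, which amplifies the signal. The beetle result alone is no reason to call the variant benign.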